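Can a step be so routine that we forget the cells notice it? Biologists withdraw serum to lower background before measuring receptor activity. Yet starved cells can make less of their own growth factor, which probably explains why their self-stimulation vanishes and they appear never to have had any.

Plant scientists use Agrobacterium to deliver reporter genes into cotton. The seedlings respond by activating wound genes, more with some strains than others, for unknown reasons. The mechanisms differ, but each preparation alters the behaviour it was meant to reveal.

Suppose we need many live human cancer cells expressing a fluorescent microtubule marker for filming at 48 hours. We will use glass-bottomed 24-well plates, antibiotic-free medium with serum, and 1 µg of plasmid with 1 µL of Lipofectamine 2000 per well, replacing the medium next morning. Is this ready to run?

This plan also treats a stimulus as mere preparation, though provoked cells often function worse. Like the bacteria, our complexes bring stress along with DNA. As with starvation, the symptom is an absence: we could find few cells to film and blame the marker.

Add one comparison first. Even with serum present, lipofection can cause extensive caspase-dependent apoptosis, and a pan-caspase inhibitor can leave more cells alive and a greater share expressing. Test 100 µM Q-VD-OPh against matched DMSO, starting 20 minutes before the complexes. Put it in the morning's replacement medium as well, and keep it there until filming.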